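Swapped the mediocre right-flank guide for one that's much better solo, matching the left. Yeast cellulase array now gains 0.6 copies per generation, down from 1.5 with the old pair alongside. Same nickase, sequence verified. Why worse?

Most likely, two strong nicks are interfering with each other. Solo rates do not simply add: a moderate or weak guide can multiply a strong partner's effect, while two strong ones can give less than their sum or stall. With a mediocre right guide, most cells probably broke at only one flank in a given S phase and repaired by copying extra repeats. Now both flanks are nicked more often, so repair from one side may run into the other nick, or two broken ends may anneal within the repeats and delete copies. That mechanism is unproven, but the good solo result argues against a bad guide.

For production, go back to the old pair, since 1.5 copies per generation already works. To find the cause, run each guide alone, both pairs and a no-guide control from the same starting clone, recording actual doublings, viability and copy number in about a dozen colonies each. If the new pair trails the sum of its solo rates, that suggests interference, and contractions or poor viability would point to double breakage. Include two or three lower induction levels if your promoter is tunable, since improvement with less nickase would support this.

The other possibility is that the extra damage selects for cells that have lost a guide, a target site or nickase activity. An early gain followed by a plateau suggests this, so sequence the targets and plasmid from the end of the run.

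If you want to keep the new guide, try a left partner with roughly a third to half its solo rate in this construct. The best balance varies, so compare a few by copies gained per generation. You could also use it alone, weaken its expression or alternate the two guides between rounds.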